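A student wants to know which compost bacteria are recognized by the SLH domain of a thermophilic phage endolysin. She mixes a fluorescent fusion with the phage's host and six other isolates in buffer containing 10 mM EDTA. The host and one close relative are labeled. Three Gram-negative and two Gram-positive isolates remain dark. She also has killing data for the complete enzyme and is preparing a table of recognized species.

EDTA can remove binding sites as well as uncover them, because it releases lipopolysaccharide and disrupts S-layers.

**1. What can she enter for the five dark isolates?**

She must enter "unresolved." Each might carry a ligand in the layer she disturbed, even if it lacks the known SLH ligands. Her killing data cannot decide this, since killing and labeling need not coincide.

**2. Which experiment completes the table?**

She should stain every isolate, including expected negatives, both with and without 10 mM EDTA. Washed, growing cells receive about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, followed by two washes. She scores intact cells against tag-only and validated nonbinding-mutant controls. The untreated results define which native surfaces are recognized.

**3. Suppose an isolate glows only without EDTA. What follows?**

It counts as recognized, with EDTA-sensitive binding, although its ligand remains unidentified. To explore the cause, she can pretreat with EDTA, wash, restore divalent cations and then stain. Recovery favors a cation requirement, whereas continued darkness favors ligand loss.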